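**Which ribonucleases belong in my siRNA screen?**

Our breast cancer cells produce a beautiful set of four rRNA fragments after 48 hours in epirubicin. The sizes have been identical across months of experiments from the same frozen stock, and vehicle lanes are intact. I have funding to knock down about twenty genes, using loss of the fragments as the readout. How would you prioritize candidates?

**Accepted answer**

Hold the order until you have run a Mycoplasma PCR on the cultures giving those fragments. Your screen assumes that the bands are the cells' own response to epirubicin. The usual chemotherapy response in uncontaminated cells is a diffuse spread of degraded rRNA, and Mycoplasma can convert it to a handful of distinct bands. You could spend the budget on a readout that disappears when the cells are cured.

Months of consistency are just what an infected frozen stock could deliver, complete with normal vehicle lanes.

If you find infection, obtain clean cells or cure these and confirm that they test negative. Then repeat the same 48-hour treatment. If you now see broad signal between 28S and 18S and beneath 18S, with intact controls, don't discard it as a failed prep. That change points to infection and removes the basis for your readout.

If all four bands appear in verified clean cells, go on to choose candidates. That could happen, since apoptotic and antiviral pathways can cut rRNA discretely and the generality of the infection effect isn't established.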